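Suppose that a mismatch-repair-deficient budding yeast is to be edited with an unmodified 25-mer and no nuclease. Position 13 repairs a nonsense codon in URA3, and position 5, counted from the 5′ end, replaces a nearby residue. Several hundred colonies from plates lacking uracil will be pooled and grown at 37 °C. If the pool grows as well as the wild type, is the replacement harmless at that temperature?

The inference treats selection for one change as proof of its neighbour. Yet a donor that is shortened before incorporation can supply the first without the second, and the resulting cells pass selection equally well.

In repair-deficient mouse stem cells, a change at position 5 is usually lost, probably through an endonuclease cut between it and the centre. Whether yeast does the same with this oligo has to be checked. If so, the pool would consist largely of cells making wild-type enzyme, whose growth would hide even a severe defect.

No conclusion is therefore possible without genotypes. The design worth borrowing from mouse cells has three phosphorothioate linkages directly 3′ of the outer change, at 5–6, 6–7 and 7–8. Location matters there, as a block further inward rescues less and a terminal one does not help. Transform protected and unmodified oligos in parallel, and sequence about twenty colonies from each. If the remedy carries over, the protected oligo should give a larger share of double mutants. Test growth only in individual clones confirmed to have both changes.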